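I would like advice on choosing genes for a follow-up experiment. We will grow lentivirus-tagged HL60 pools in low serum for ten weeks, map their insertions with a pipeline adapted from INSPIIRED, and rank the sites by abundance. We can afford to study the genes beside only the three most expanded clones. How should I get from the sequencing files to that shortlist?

Verify the ranking before you look up any genes, because your best candidate could be almost absent from it. The pipeline's 95% BLAT identity filter occasionally strips out nearly all reads from a real HL60 site, however abundant it is.

1. Rank the sites from the same alignments at 95%, 80% and no cutoff. Inspect any that climb steeply, since loose filtering also admits noise.

2. Cross-check with BWA-based IS-Seq, because INSPIIRED can largely overlook a site at every setting. If one is being lost, use IS-Seq in its entirety, with matching libraries and mapping-quality threshold 0.

3. Compare counting methods. Corrected shear lengths can understate clones at 50–75%, so size those by unique molecular identifiers, or by reads if you have none. Both can still be about ten points low. At 1–10%, shear lengths usually beat the identifiers.

4. Confirm your settings with a single-copy clone in polyclonal DNA at 100%, 75%, 50%, 10%, 1% and 0%.

Keep the default shortlist if its leaders stay put. Otherwise, choose your three from the IS-Seq ranking.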